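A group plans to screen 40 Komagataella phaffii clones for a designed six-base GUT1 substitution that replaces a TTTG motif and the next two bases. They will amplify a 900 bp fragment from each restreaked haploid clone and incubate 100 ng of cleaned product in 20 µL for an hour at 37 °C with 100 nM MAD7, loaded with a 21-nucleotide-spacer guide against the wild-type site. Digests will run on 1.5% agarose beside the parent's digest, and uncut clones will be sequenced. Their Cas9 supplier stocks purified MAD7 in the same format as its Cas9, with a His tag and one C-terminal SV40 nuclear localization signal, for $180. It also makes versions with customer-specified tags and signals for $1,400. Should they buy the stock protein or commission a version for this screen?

The custom version is worth having only if the stock tag or localization signal would interfere with your readout. The number and placement of localization signals can matter when MAD7 has to enter a nucleus, but your clones are already edited and the enzyme will meet purified DNA in a tube. Nuclear import plays no part. A His tag and a short C-terminal SV40 sequence are also routine on Cas12a-family nucleases, so I see no reason to expect them to prevent cutting.

Might you need an unusually active preparation? Taking a typical 650 g/mol per base pair, 100 ng of a 900 bp product in 20 µL is about 8.5 nM. Your 100 nM enzyme is in roughly twelvefold excess, so even a partly active batch should suffice. An hour at 37 °C and a 21-nucleotide spacer both suit MAD7.

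I would next ask whether that excess could cut the edited sequence too. MAD7 prefers a YTTN PAM and tolerates some related motifs, which could matter for a single-base change. You are replacing the TTTG PAM and the first two seed bases, so unless the replacement was designed to be another T-rich PAM, discrimination should be strong. In any case, that depends on the sequence, and different tags would not improve it.

As for reading the gel, restreaked haploid clones should give essentially cut or uncut patterns, and 1.5% agarose will resolve cleavage of a 900 bp fragment at any reasonably internal site. A failed digest would make everything look edited, but your parental digest reveals that. An unintended indel could also prevent cutting, but you are already sequencing the uncut clones.

Buy the $180 stock protein and run the screen as planned. I am very confident that the extra $1,220 would gain you nothing in this assay.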